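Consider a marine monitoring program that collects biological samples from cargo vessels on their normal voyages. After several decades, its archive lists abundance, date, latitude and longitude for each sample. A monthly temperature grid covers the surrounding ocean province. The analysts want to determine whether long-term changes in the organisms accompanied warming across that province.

Begin with what sets each sample's temperature:

T = month effect + a × centered latitude + g × longitude + w × year + noise.

Here w is true warming. Commerce determines position, so suppose longitude, after accounting for month and latitude, drifts by d degrees annually. Substitution shows that a model omitting longitude has year slope

b ≈ w + g × d.

Spatial contrasts dwarf annual warming, so g × d can match or exceed w. Drift toward cold water can reverse the trend, and drift toward warm water can inflate it. For the complete grid, d is zero.

The test follows directly. Using one temperature product, fit month, centered latitude and year to all cell-months, then to the sampled ones, binned and weighted like the biology. Compare the year slopes with their intervals. Their difference estimates the sampling bias.

Drift is a plausible mechanism rather than a demonstrated one, and plotting longitude against year helps assess it. Whatever the cause, an unresolved difference confines biological conclusions to sampled locations and leaves attribution to regional warming unsupported.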